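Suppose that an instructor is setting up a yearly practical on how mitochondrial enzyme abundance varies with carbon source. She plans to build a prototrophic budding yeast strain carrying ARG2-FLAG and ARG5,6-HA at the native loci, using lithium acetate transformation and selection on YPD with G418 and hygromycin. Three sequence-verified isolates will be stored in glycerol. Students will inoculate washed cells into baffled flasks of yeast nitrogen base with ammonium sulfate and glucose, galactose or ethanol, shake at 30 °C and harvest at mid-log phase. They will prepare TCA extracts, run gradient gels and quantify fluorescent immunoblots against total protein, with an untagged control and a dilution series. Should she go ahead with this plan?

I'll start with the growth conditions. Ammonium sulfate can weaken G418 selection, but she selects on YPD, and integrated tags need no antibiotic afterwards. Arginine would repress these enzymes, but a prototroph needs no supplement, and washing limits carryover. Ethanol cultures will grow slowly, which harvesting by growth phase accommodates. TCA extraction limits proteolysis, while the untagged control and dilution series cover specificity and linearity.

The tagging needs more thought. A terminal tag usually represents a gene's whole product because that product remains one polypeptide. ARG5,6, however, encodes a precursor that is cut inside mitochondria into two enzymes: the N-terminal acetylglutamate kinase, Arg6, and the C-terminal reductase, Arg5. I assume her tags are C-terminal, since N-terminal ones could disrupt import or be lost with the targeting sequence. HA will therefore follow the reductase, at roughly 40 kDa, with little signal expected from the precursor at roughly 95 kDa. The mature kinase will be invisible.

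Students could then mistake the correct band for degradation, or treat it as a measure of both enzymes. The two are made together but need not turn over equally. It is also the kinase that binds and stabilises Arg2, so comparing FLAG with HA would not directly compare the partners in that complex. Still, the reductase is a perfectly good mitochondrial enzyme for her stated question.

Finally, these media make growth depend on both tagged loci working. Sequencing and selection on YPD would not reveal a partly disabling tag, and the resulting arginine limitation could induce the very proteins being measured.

Could the two tags do together what neither does alone? She is modifying enzymes from one pathway, some of which must associate to work. Cleavage should leave the kinase untagged, but that does not show that the reductase takes no part in a larger assembly. Such an assembly might tolerate one weakened contact and fail with two, so even healthy single-tagged strains would not clear the combination. The double-tagged strain could then require arginine, look normal on YPD and barely grow in the students' flasks. All three isolates would share the fault. This is a risk rather than a certainty, but it could stop the practical, whereas the smaller HA band only needs explaining.

She should therefore test the combination before adopting it. I would spot tenfold dilutions of washed untagged, single-tagged and double-tagged cells on the three class media, with and without 1 mM arginine. If only the double-tagged strain needs arginine, she should teach with the two single-tagged strains. Supplementing the class medium would leave the defect in place and repress the pathway she wants to measure.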